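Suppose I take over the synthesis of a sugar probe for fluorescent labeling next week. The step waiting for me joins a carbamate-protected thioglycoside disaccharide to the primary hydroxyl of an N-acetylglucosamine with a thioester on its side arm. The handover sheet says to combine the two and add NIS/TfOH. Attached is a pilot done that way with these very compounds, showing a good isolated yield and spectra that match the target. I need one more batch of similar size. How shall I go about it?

A thioester on this sort of acceptor makes me think about order of addition, since such couplings can yield very little when the sugars are mixed before the promoter goes in. Without other information, I'd activate the donor first with p-TolSCl/AgOTf. But the attached pilot covers my exact donor, acceptor and promoter, and it shows that they work well premixed. I have no reason to alter the procedure or spend acceptor on more tests. I'll combine the sugars, add NIS/TfOH as the sheet directs, and purify as usual.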